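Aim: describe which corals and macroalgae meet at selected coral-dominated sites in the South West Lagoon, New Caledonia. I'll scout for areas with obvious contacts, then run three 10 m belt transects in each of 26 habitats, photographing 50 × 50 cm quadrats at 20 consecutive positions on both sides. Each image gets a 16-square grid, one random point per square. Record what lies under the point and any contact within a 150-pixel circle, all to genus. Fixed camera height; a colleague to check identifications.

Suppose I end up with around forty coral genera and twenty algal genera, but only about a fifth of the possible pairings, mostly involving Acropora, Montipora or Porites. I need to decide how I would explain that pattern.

Forty coral genera and twenty algal genera allow 800 pairings, so a fifth is about 160. Could the gaps simply reflect thin sampling? The design gives 78 transects, 3,120 quadrats and nearly 50,000 points, or 1,920 points per habitat, in areas chosen for having contacts. A genus covering just 0.1% of the surveyed bottom would receive roughly 50 hits overall. Points within a quadrat are not independent, and some rare genera and pairings will escape, but undersampling would have to hide hundreds of regularly occurring pairings to change the picture. That is implausible at this effort, so the survey is adequate for describing these sites.

The main explanation is abundance and opportunity. Acropora, Montipora and Porites are typically among the dominant corals in such lagoons, and their branches, plates and large colonies offer a great deal of edge and dead skeleton where algae can grow. Many other pairings involve two uncommon genera that will seldom touch, or genera that occupy different depths and exposures. The figure of 800 assumes that everything has a chance to meet everything else.

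I will report that contacts at these selected sites are concentrated in a limited set of pairings, led by the common corals. Cover estimates from the same points will give expected contact frequencies within each habitat, and I will describe a pairing as over- or under-represented only where it clearly departs from those expectations.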